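Someone mapping protein-bound RNA would expect nitrocellulose to catch crosslinked complexes and let free RNA through. Some membranes, for unknown reasons, also keep RNA that was never crosslinked, as a sample prepared without crosslinking reveals.

Microscopists place similar trust in grid films blocked on ice. After warming, these can still catch microtubules, whose accidental contacts with specimen particles exaggerate association. Both supports retain something they were supposed to reject, and binding reads high.

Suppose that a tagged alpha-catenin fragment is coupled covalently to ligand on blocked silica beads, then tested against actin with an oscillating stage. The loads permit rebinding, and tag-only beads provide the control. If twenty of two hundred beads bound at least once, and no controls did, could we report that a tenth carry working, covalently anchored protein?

The claim equates being retained with being linked, whereas surfaces can hold molecules without any designed bond. Uncoupled catenin is the counterpart of uncrosslinked RNA, and the bead's block may be as incomplete as the film's. Such beads can give one isolated event, probably ending when load plucks the protein off. A tenth could thus be an overestimate.

As with the RNA, omit just the linking step: incubate the entire fusion with ligand-free beads, blocked and washed as usual. Accept only beads giving two or more loaded events, and confirm that the mocks almost never do. Divide the accepted number by all two hundred, list the single-event beads separately, and leave their lifetimes out.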